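Can a healthy-looking plant be the more heavily infected one? Among Arabidopsis families exposed to Verticillium fungus, it can. Slow developers tend to be more stunted yet less colonised, so developmental speed probably links the two traits, and choosing tall plants can favour susceptibility.

Legume protein gels can mislead too. Calcium thickens the mixture enough to trap air, and heating enlarges the bubbles. The gel then squashes easily, probably because of holes, and its protein network gets the blame. In both cases, a ranking may reflect something that nobody meant to rank.

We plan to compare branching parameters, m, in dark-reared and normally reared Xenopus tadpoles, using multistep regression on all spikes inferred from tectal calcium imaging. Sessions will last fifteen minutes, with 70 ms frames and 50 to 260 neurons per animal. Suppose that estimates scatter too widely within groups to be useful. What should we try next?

Like the plant families, these animals vary in a second respect that may move their scores. Here m corresponds to height or hardness, and neuron count to developmental speed or trapped air. We should suspect that sparsely recorded tadpoles read low, creating scatter that could be mistaken for biological variation.

That direction is a known property of the estimator. It loses its tolerance of subsampling when spikes from a fixed set of cells are pooled into slow frames. Simulations put severe underestimation below about 100 neurons, but tadpoles need their own check.

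Before adding animals, refit many random subsets of each recording at several sizes. If m climbs with count, choose a common count where it levels off, blind to rearing and provisionally at least 125. Report exclusions by group, and compare each remaining animal's average over repeated draws at that count.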